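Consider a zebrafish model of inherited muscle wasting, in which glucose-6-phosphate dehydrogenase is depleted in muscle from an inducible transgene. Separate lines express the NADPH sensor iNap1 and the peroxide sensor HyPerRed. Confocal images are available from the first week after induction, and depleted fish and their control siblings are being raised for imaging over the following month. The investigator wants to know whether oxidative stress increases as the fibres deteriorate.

The light in each image depends on both the redox state of the sensor and the amount of sensor still able to fluoresce. Prolonged disruption of redox metabolism can extinguish sensors beyond the fading that comes with age. Stressed muscle may therefore show less HyPerRed signal than healthy muscle. Matching ages and microscope settings cannot correct a loss that depends on genotype.

Evidence for this loss is limited, and its onset and mechanism are unsettled, so test for it in your own fish.

1. Pilot several ages in every genotype, beginning about five days after induction. Define background with sensorless muscle, and include a redox-insensitive reference fluorophore if a channel is free.

2. Compare directions. Stress should lower iNap1 excited at 405 nm and raise HyPerRed. If both dim, suspect failure.

3. Most importantly, challenge permeabilized tissue from every genotype at every age. For iNap1, apply 100 µM cumene hydroperoxide, then 40 µM NADPH. For HyPerRed, apply 600 µM peroxide, then 10 mM pyruvate. These starting doses come from fly larval tissue and may need adjusting. Compare only ages at which all groups are visible and responsive. Report dark samples as unmeasurable, with counts per genotype.

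4. Calculate (Rbaseline − Rmin)/(Rmax − Rmin), where R is sensor divided by reference and the extremes come from the challenge. Values near one suggest saturation, which can conceal depletion because iNap1 binds NADPH tightly. Avoid ratios near background, and check pH separately.

5. Reserve fish for a late assay that needs no sensor. Stain fixed muscle for 4-hydroxynonenal and divide by a stable structural stain within a defined region. This measures lipid damage, though it gives no NADPH or peroxide concentration.

6. Test whether antioxidants, at doses suitable for fish, reduce the wasting. Rescue would support a contribution from oxidative stress.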